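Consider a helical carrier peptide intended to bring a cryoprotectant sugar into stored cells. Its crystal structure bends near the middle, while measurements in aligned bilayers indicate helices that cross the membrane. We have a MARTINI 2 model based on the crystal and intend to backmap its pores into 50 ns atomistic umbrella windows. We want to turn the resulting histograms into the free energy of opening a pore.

After unbiasing, the profile along the pore coordinate ξ is G(ξ) = −RT ln P(ξ), where P covers only visited conformations. A coarse-grained hinge admits U shapes lasting microseconds. Since 50 ns is much shorter, we actually obtain −RT ln P(ξ | starting shapes). U shapes stabilize pores less, so this curve can hold steady tens of kJ/mol too high. Starting shapes must therefore match experiment: assign every residue as helical before building the pore. Experience elsewhere is mixed, so verify by counting U-shaped and spanning peptides before and after backmapping.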